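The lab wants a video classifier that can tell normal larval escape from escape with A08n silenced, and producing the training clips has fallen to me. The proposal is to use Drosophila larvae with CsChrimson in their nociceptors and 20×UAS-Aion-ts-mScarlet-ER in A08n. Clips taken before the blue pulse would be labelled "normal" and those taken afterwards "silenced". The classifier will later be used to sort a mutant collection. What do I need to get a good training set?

The thing that stands out is the 20×UAS driving a trafficking-enhanced Aion. In A08n, that combination impairs nociceptive behaviour before the activating light comes on. Only one behavioural readout supports this, but it comes from the very preparation I would be filming. My "normal" clips would show impaired animals, and the classifier could learn to pass mutants with weak escape as healthy. More footage would not repair those labels.

So the genotype has to change before I film. Expression from 5×UAS is enough for inhibition after blue light, which means I still get my "silenced" class. I need the construct in pUAST-AttB at attP2, with larvae kept dark at 25 °C on yeast paste with 5 mM all-trans-retinal and moved under dim red light.

I also need larvae raised the same way that lack only Aion, so I can compare pre-activation responses blind. If the Aion animals respond less, I'll try lower expression before labelling anything. I'll set up the 5×UAS cross and its control now, and film every baseline ahead of that larva's first 460 nm pulse.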